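A plant geneticist would naturally assume that bleaching around leaf veins proves that a silencing RNA made there is moving normally between cells. Yet Arabidopsis mutants with real movement defects still bleach, probably because the RNA also travels in sap and through less affected channels. Making it in the epidermis forces it across one kind of channel.

More generally, a test with several paths to success says little about any one path.

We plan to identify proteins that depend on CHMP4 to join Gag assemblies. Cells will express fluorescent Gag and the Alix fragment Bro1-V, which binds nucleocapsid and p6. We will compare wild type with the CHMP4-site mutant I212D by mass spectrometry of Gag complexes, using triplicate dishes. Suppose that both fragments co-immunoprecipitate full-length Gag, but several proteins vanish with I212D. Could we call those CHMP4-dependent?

Here too the reassuring result can arise in two ways, so one can fail unseen. The pull-down is the bleached leaf, and p6 offers the detour. Proteins that need the nucleocapsid contact could be misfiled as CHMP4-dependent. Unlike the RNA, the fragment needn't be made elsewhere, because you can delete the detour from its partner.

The label would be unjustified. I212D binds full-length Gag but not detectably Gag lacking p6, so it removes more than CHMP4 binding.

1. Test wild-type and mutant Bro1-V against full-length Gag and against Gag lacking each binding region in turn.
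2. Use the screen's exact fragment, since the same mutation spares Gag binding in isolated Bro1.
3. List the missing proteins as sensitive to I212D, noting that they may need CHMP4 binding, the nucleocapsid contact or both.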